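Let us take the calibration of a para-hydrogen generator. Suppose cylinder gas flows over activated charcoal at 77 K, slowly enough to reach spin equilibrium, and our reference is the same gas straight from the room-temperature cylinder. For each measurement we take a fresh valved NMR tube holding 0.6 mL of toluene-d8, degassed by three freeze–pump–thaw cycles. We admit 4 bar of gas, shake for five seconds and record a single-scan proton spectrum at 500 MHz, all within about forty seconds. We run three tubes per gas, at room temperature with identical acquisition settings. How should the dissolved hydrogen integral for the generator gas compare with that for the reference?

Only ortho-hydrogen gives an NMR signal, so I start with the populations. Room-temperature gas is about 75% ortho, and equilibrium at 77 K leaves about 50%. That suggests a ratio of two thirds, provided both gases dissolve equally and keep their composition.

Could para-hydrogen convert back before I acquire? That needs something paramagnetic or something that splits hydrogen. Dissolved oxygen is the obvious candidate, but three freeze–pump–thaw cycles remove nearly all of it. Fresh tubes carry no old catalyst, glass and the valve are poor converters, and toluene-d8 neither exchanges with hydrogen unaided nor converts it quickly through its weak deuteron moments. To raise my ratio from 0.67 to 0.70, a tenth of the enrichment would have to vanish in forty seconds, implying a lifetime of roughly six minutes. In clean, degassed solvent I expect hours, so the loss should be negligible.

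The charcoal also adsorbs hydrogen, favouring ortho, and traps impurities. Selective adsorption could skew the first gas through, but once the bed is saturated and flowing at spin equilibrium, the outlet has the equilibrium gas composition. Removing trace impurities barely changes the hydrogen pressure, and the gas warms in the tubing without appreciably reconverting.

Finally, five seconds of shaking might not saturate the solvent. However, both spin isomers dissolve essentially alike at room temperature, so matched pressure and shaking make this a source of scatter that largely cancels in the ratio. Dissolved ortho-hydrogen relaxes in a second or two, so about ten seconds in the magnet restores its magnetisation without changing the ortho fraction. Its peak near 4.5 ppm is also well clear of residual toluene.

I therefore expect the generator integral to be about two thirds of the reference, a drop of roughly 33%. I would calculate the para fraction as 1 − 0.75 × (generator integral/reference integral), giving about 50%.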